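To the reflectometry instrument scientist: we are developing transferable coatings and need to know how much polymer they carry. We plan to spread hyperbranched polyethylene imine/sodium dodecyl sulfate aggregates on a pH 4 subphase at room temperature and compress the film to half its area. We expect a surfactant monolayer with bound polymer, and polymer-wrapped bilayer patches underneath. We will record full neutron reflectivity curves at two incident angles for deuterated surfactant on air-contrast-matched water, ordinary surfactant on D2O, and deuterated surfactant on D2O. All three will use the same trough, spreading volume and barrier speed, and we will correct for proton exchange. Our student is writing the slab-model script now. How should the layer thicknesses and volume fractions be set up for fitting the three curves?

The number you want is the polymer amount, and polymer is what these curves see least directly. Deuterated surfactant on air-matched water mostly counts surfactant. The polymer shows up mainly by displacing D2O, so its amount comes from subtracting the surfactant contribution measured on a different film.

That makes it important to ask what the three films really share. Proton exchange could bias the subtraction, but you are correcting for it. The small acidity difference between the solvents should matter little, since the polymer is highly charged around pH 4. Chain length and headgroup size are molecular properties, so layer thicknesses should carry over, as should the composition of a tightly packed monolayer.

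The patches are less dependable. They form by collapse from material trapped during spreading, and isotopic substitution changes whether aggregates tend to float or sink. Identical spreading volumes and barrier speeds therefore need not give identical coverage. If the script forces one coverage on all three curves, it could absorb a real difference in surfactant by adjusting the polymer fraction, and still fit convincingly.

Freeing everything would be no better, because a single curve cannot separate polymer, surfactant and water. The useful compromise is to assume that the patches have the same internal structure but occupy different areas.

I would have the student fit tails, hydrated heads with polymer, and the underlying patch layers simultaneously, sharing thicknesses, monolayer composition and the polymer-to-surfactant ratio within patches. Fix molecular volumes, match the numbers of heads and tails, and use capillary-wave roughness. Give each curve one patch coverage that scales all its patch volume fractions, with solvent filling the remainder, and report polymer loading for each film. As a check, step the shared polymer ratio through fixed values and refit, to see how strongly it trades against coverage. I am fairly confident in this setup, though less sure that it will pin the loading tightly.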